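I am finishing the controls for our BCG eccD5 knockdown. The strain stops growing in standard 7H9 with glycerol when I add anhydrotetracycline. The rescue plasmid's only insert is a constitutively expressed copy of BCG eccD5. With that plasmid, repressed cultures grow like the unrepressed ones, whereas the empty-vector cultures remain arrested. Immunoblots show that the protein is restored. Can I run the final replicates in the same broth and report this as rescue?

Yes, keep your standard 7H9. Its copper and zinc become a concern when an ESX-5 knockdown expresses a porin such as MspA, because either metal can then delay growth and obscure rescue. Your plasmid simply restores EccD5 and adds no such porin, so there is no reason to reformulate.

Grow independent cultures of the complemented and empty-vector strains with and without anhydrotetracycline, matching inocula and antibiotics. Present the curves beside the immunoblot, and report that complementation attributes the growth defect to loss of EccD5.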